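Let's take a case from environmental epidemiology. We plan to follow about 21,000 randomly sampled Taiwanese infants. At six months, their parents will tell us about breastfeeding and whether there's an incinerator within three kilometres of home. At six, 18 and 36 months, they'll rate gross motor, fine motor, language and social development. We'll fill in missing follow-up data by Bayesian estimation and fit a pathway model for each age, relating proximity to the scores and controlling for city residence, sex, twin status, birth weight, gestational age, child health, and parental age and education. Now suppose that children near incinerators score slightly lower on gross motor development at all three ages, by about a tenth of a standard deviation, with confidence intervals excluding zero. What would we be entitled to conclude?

We should first consider the size of the difference. A tenth of a standard deviation moves an average child from the 50th to about the 46th percentile. We would not notice that in one child, although a cohort this large can detect it.

We might wonder whether fitting each age separately misleads us, since children who are behind at six months tend to remain behind. That would matter if we claimed that new harm arose between visits. But each model asks only whether children near incinerators score lower at that age, and a gap carried forward from infancy is still a real gap. Carry-over cannot create a difference between the groups unless one already exists, and adjusting for earlier scores would remove part of the very association we want to describe. The separate models therefore suit our question, and we read them as showing one persistent difference in the same children.

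Random sampling helps us generalise, and adjustment makes the measured factors, such as city residence and parental education, less likely explanations. What we have measured is still an observational relationship between two parental reports, which cannot by itself establish an effect of emissions.

We can conclude that reported residence within three kilometres of an incinerator is associated with slightly lower parent-rated gross motor development, after adjustment for the listed factors, and that the gap is present at six months and remains about the same size at three years.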